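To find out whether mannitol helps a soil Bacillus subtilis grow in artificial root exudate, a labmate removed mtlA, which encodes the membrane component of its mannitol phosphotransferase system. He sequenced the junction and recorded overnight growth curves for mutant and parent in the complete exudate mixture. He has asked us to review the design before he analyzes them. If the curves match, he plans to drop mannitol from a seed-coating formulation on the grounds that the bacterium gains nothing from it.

Matching curves would not justify dropping mannitol. Related phosphotransferase systems can carry the same sugar, so both strains might be benefiting from it. This concern is borrowed from limited evidence on sorbose in E. coli, and he should test it directly. He can put washed cells in medium with mannitol as the only carbon source, include parent and carbon-free cultures, and watch for three days. An overnight run can miss slow use. If the mutant neither grows there nor gains from mannitol added to exudate, he can keep it.

Otherwise, his next deletion should remove the first pathway-specific enzyme lacking a likely substitute in the genome. The candidate is mannitol-1-phosphate dehydrogenase, encoded by mtlD. That mutant needs the same test, plus glucose and complementation controls.

It may also accumulate mannitol phosphate and suffer, making mannitol look more nourishing than it is. He should calculate R as its growth-curve area with mannitol divided by that without. If R is consistently below one, he should titrate mannitol and report any remaining sensitivity as part of the difference between strains.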